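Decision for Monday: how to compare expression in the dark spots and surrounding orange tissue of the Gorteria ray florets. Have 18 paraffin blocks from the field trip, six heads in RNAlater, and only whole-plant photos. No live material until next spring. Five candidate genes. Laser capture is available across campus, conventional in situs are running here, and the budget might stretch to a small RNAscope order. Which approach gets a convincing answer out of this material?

I'd use conventional in situs, backed by qPCR on dissected RNAlater tissue. The main risk is losing track of the spots, since whole-plant photos won't identify which florets had them. Your blocks may still hold the pattern: snapdragon pigment can survive embedding and be lost only from dewaxing onwards, though Gorteria may differ.

1. Before Monday, inspect the RNAlater heads and section one block, viewing it unstained and still in wax. Look for residual colour and the spot's raised, papillate epidermis, remembering that this varies between morphotypes and that often only some rays are spotted.
2. Test RNA preservation in two or three blocks with a housekeeping probe, photographing block faces and sections before dewaxing.
3. If spots are recognisable in RNAlater, photograph and dissect spot, adjacent orange tissue and, where available, the equivalent position on unspotted rays, which controls for position along the petal. Run all five genes and two reference genes, treating each head as a replicate.
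4. Run in situs for the best candidates on at least three plants, using 8 µm longitudinal sections spanning both regions, with sense controls. If spots show in wax, photograph every section before dewaxing, then align with the developed image using veins, so you compare pigment and signal in the same section. Reserve half the blocks.

Buy RNAscope for one or two genes if qPCR detects them but conventional probes fail. Laser capture is worthwhile only if spots are recognisable in sections, too small to dissect, and a test scrape yields amplifiable RNA. If neither colour nor anatomy identifies them, report expression by position and confirm on photographed florets next spring.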